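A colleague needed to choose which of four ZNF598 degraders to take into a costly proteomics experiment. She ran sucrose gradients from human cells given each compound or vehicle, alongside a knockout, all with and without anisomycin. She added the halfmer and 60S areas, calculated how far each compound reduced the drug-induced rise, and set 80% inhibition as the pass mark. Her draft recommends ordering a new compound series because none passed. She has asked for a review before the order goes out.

Hold the order, because this score may make the pass mark unreachable. Anisomycin-induced halfmers persist without ZNF598. If they supplied half the signal and did not change, a perfect degrader would read only 50%. Running the knockout through her calculation will show whether it also fails.

The existing traces can be rescored. ZNF598 loss suppresses the transfer of polysome material into both 60S and 80S, so integrate all three as fractions of total ribosomal absorbance, keeping halfmers apart. For each, let Δ be the anisomycin value minus the matched unstressed value. Inhibition is 100 × (Δvehicle − Δcompound)/(Δvehicle − Δknockout). Average the measurements whose controls differ clearly beyond noise, check that they agree, and rank the compounds with uncertainty from biological replicates.

Before committing to a winner, inspect its unstressed profile, since reduced ribosome loading could imitate inhibition, and confirm that its effect disappears in knockout cells. The composite still needs validation for acute degradation and need not track protein abundance linearly, so check depletion by immunoblot as well. Only then decide whether new compounds are needed.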